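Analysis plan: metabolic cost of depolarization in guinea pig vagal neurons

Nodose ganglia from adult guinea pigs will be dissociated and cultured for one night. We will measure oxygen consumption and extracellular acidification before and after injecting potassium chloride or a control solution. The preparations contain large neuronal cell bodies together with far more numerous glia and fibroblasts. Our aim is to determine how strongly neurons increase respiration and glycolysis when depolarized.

We will evaluate the unpurified culture before considering enrichment, which adds handling and can lose large neurons. Cell counts alone may greatly overstate the glial signal. In overnight adult rat dorsal root ganglion cultures, the non-neuronal majority can contribute little even to acidification. That evidence is slim and may not transfer to guinea pigs.

Each uncoated plate will therefore include sister wells washed repeatedly soon after plating to remove weakly adherent neurons. A staining pilot will set the delay and wash number. All wells will be assayed together, with matching injections, and then counted using NeuN and DAPI. Nearly empty washed wells will not be accepted as controls.

We will calculate the non-neuronal share as (W/M) × (Nm/Nw). W and M are the background-corrected washed and mixed rates, and Nw and Nm are the corresponding non-neuronal counts. Each readout will be assessed before and during depolarization.

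If the shares cannot plausibly explain the response, we will proceed without purification. Otherwise, we will enrich or report mixed-culture responses. We will note that residual neurons raise the estimate and that glia may respond differently without neurons.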